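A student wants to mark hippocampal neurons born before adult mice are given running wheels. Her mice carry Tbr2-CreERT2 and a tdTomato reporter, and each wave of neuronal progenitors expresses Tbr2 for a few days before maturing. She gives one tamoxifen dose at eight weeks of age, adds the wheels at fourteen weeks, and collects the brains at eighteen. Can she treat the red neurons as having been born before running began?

Six weeks separate the dose from the wheels, and that gap settles the question.

In a simple model, a cell recombines at a rate proportional to its CreERT2 level, C(t), multiplied by the active drug level, D(t). Its chance of being labelled is then

P = 1 − exp(−k ∫ C(t)D(t) dt),

where k is a constant.

Trouble arises when two cohorts pass through the same drug window and the later one makes more Cre. Its larger C can outweigh its smaller D, so an early dose preferentially labels late cells. In the primitive streak, where cohorts are hours apart, one therefore has to delay the dose stepwise and see which loses label first.

Here, the drug lasts for days at most, and progenitors responding to exercise express Tbr2 weeks afterwards. For them, D is effectively zero. The integral vanishes however strongly running might raise the driver.

She can therefore count the red neurons as born before running, with the usual oil-only controls for recombination without drug.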